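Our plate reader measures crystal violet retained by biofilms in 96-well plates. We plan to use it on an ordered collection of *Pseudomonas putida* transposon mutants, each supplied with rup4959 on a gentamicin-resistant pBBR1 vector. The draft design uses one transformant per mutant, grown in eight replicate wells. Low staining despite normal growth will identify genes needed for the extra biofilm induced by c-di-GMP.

Consider a simple model of the blank-corrected absorbance:

A = B + fR + error.

Here B is the strain's biofilm with empty vector, R is its response to the cyclase, and f is one for a working plasmid and zero for an inactive one. Subtracting B estimates only the product fR. An unresponsive mutant and a broken plasmid therefore look identical. Eight wells from one transformant inherit the same f, so replication cannot separate them. Resistance and colony PCR can also remain positive when f is zero.

**First, make a working plasmid likely.** Rearrangement of these constructs has been described after electroporation but not conjugation, which favors triparental mating.

Prepare overnight cultures with their antibiotics, keeping recipients at 30°C and the *E. coli* donor and pRK600 helper at 37°C. Pellet a mixture containing 0.75 mL of each, rinse it, and spot it in 50 µL LB onto a 0.45 µm filter on antibiotic-free LB agar. After a night at 30°C, wash the filter into 10 mL M9. Plate dilutions on LB with gentamicin at 50 µg/mL and nitrofurantoin at 100 µg/mL, since chloramphenicol cannot counterselect the helper. Check that unmated parents fail to grow, and include wild-type and vector-only crosses.

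**Second, sample variation among clones.** Streak at least 50 exconjugants per mutant on selective agar and classify them by stereomicroscope after 48 hours at 30°C. Note the proportions and give each morphology its own wells.

**Third, test f independently.** For smooth, weakly staining candidates, compare plasmid digests against the starting construct. Passage without gentamicin and confirm by extraction that sensitive colonies are cured. Mate again, classify another 50, and repeat the staining. Uniform recovery suggests that f was zero. Repeated failure points to R, and complementation tests whether the disrupted gene is responsible.

These checks cannot be replaced by a correction factor, because the sole laboratory reporting rearrangement gave no frequency.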